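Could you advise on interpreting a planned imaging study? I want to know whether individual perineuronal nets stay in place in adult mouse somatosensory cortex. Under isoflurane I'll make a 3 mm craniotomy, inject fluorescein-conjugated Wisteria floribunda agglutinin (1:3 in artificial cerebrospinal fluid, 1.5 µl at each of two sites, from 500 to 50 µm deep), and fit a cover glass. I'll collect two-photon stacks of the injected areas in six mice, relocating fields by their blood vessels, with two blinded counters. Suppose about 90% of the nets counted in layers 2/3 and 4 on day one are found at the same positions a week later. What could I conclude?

Coverage is the first consideration. With extracellular space at roughly 20%, each 1.5 µl injection could fill about 7 mm³, far more than an imaging stack of roughly 0.1 mm³. Even with backflow and binding near the track, local labelling should be ample. Missed nets never enter the denominator, and false objects would have to be numerous, persistent and shaped like lattices around somata to explain the result, which is unlikely.

Timing also favours the measurement. Free lectin should clear over hours to days, whereas adult net components turn over in weeks or longer. Fading, window clouding and weaker signal in layer 4 would mostly create apparent losses. Chance matches should be rare, since nets roughly 15 to 20 µm wide lie many tens of micrometres apart.

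Lectin cross-linking could stabilise the matrix, but it would have to suppress substantial weekly loss, which is not expected in adult cortex.

The supported conclusion is that most labelled nets, about 90%, remain in place for a week under these conditions. The missing 10% need not have disassembled. A single labelling does not measure the formation of new nets or molecular turnover within existing ones.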